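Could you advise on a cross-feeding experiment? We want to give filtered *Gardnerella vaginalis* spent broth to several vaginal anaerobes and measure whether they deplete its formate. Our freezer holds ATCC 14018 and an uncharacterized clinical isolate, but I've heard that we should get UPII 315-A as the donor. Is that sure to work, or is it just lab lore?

Yes, UPII 315-A secretes formate in anaerobic broth, and ATCC 14018 makes none that can be detected. Consumption of formate from UPII 315-A spent medium by another vaginal anaerobe is also established. Whether your particular recipients consume it is what your experiment will tell you.

Grow the donor in triplicate in your chosen broth, without oxygen, for 48 h at 37°C. Record OD600, filter, and assay formate against a blank of uninoculated broth. You need that starting concentration to calculate depletion anyway. Then incubate portions of filtrate with and without each recipient, and compare the formate remaining.

If you would like to use the clinical isolate, grow it in parallel with UPII 315-A. Provided both grow well and the control produces formate, you can take the isolate's result at face value, and a positive makes it an acceptable donor too. Don't spend time trying to coax the type strain with pyruvate, because that fails to bring formate back.

Get UPII 315-A and make your first batch of spent broth with it.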